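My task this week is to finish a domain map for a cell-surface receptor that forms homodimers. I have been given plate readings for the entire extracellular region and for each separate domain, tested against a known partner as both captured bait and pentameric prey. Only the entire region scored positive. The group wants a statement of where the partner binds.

Each reading comes from prey that stays attached through washing. A fragment separated from its dimer might fail that test despite containing the site, so I cannot yet claim that several domains are needed. Before engineering anything, I will immobilise every domain for surface plasmon resonance, with molar-matched intact and tag-only controls, and inject freshly gel-filtered monomeric partner. Specific, saturable binding at roughly intact affinity would locate the main site regardless of the plates. Such recovery is thinly documented, so I need the measurement to know whether it applies here.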